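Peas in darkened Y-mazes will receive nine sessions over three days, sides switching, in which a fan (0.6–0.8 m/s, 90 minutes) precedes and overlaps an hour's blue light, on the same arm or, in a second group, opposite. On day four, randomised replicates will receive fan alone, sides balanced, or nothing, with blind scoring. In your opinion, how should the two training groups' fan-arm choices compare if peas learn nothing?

I'll imagine being a seedling that cannot learn. I sit in darkness, then air pushes on me, then blue light arrives from one arm. Within minutes my phototropins respond, auxin shifts to my shaded side, and I begin bending towards the light. In the dark interval gravity gradually straightens me, and the next session may pull me the other way. After the ninth session I wait overnight, still growing, with nothing new to steer by.

My first concern is that I may still lean towards that last light, or may already have entered its arm. This could be a strong effect, and it needs no association. If the test fan always stood where the last training fan had been, I would appear to follow it after same-arm training and avoid it after opposite-arm training. But the test sides are balanced and I am assigned at random, so the fan is as likely to stand on my favoured side as on the other. Even if I returned to the last-lit arm every time, I would choose the fan half the time. I would simply check that the balance holds for each last-light side within each group.

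My second concern is the breeze itself, which could deflect me, dry me or slow my growth. That might move my choices away from half, but both groups have had the same amount of wind and meet the same test fan. To separate them, training would have to leave quite different mechanical sensitivities, which seems unlikely with gentle airflow from alternating sides.

So if peas learn nothing, I expect the two groups to choose the fan arm equally often, near 50%, or shifted together if airflow steers growth. The seedlings given nothing will reveal any last-light bias. Learning would instead appear as more fan-arm choices after same-arm training than after opposite-arm training.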